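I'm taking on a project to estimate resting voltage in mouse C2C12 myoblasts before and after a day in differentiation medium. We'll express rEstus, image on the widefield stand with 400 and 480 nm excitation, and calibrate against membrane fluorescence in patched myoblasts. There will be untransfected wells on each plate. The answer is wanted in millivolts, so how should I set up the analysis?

Most people would outline each cell at 480 nm and divide its mean intensities. With this sensor, though, cells can contain spots that are bright at 400 nm and faint or invisible at 480 nm. Including them lowers F480/F400, which a membrane calibration reports as depolarization. Whether myoblasts have this problem isn't established, so I'll look before choosing regions.

1. I'll image expressing and untransfected wells with identical settings, before and after differentiation, at pH 7.4 and 23 °C. Excitation will be 400/10 and 480/10 nm, with 525/50 nm emission.
2. I'll collect six pairs at 1 s per wavelength, drop the first so the ratio can stabilize, and average the other five.
3. I'll trace the edges of expressing cells and inspect them in both channels, leaving out stretches that cross spots or show poor membrane localization.
4. For both rim and whole cell, I'll calculate R = (F480 − background480)/(F400 − background400), keeping the pixels identical between wavelengths. Background deserves care, as F400 is weak and overlaps autofluorescence.
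5. I'll compare the two ratios, which is the deciding step. If they agree in both conditions, either region is fine. If whole-cell values are lower, the rim is the first thing to try. I'll mask spots unique to expressing cells. If untransfected cells have equally bright spots, I'll subtract autofluorescence as well.
6. Using the chosen region in clamped myoblasts on this stand, I'll fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Here Rmax is the upper plateau, ΔR the span, Vhalf the midpoint and k the slope factor.
7. I'll convert with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging ratios near either plateau as unreliable.

If the comparison won't fit into the schedule, I'll use spot-free rims for the calibration and both sets of myoblasts.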